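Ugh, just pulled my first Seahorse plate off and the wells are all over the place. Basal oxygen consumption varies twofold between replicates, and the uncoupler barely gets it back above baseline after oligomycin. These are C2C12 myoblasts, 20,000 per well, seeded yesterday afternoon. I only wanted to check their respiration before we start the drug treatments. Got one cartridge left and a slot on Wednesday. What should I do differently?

My bet is uneven seeding or cell loss for the scatter, and the wrong FCCP dose for the weak response. If you still have the plate, look for bare patches and ports that didn't empty. Patchy wells with low readings implicate the cell layer.

Use Wednesday's run to optimize both. Assuming a 96-well plate, seed 8,000, 12,000 and 16,000 cells on Tuesday, since C2C12s can get crowded at 20,000. On a 24-well plate, 20,000 is reasonable, so keep it. Remix the suspension often and rest the plate for an hour at room temperature before incubating. Wash gently, always leaving some liquid over the cells.

Hydrate the cartridge overnight at 37°C without CO2. Use XF DMEM at pH 7.4 with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, since missing substrate also limits maximal respiration. Give the cells 45 to 60 minutes without CO2 beforehand.

With fresh aliquots, inject 1.5 µM oligomycin, then FCCP at 0.5, 1 or 2 µM in separate groups, then 0.5 µM each of rotenone and antimycin A, all final concentrations. Aim for at least five wells per group. Putting a second FCCP addition before the rotenone uses the spare port and catches underdosing.

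Normalize to nuclear counts afterward, and take forward the lowest dose that gives the full response.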